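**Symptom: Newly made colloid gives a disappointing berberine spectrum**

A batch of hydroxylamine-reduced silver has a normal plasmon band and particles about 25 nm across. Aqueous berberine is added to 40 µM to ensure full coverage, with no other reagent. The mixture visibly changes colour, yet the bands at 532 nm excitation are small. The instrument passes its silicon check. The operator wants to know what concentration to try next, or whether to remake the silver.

**Cause and remedy:** When berberine is the only aggregating agent, its concentration determines which clusters form and how well they enhance. The signal peaks around 1 µM, drops severalfold by 10-100 µM and vanishes at 0.1 µM. Keep the batch. Add 50 µL of 20 µM berberine to 950 µL of fresh colloid and measure immediately. This optimum is only coarsely established, so check either side, using the strongest extinction band near 700 nm as a guide. Neither coverage calculations nor colour will find it, and overdosed mixtures change colour too.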